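When does a tagged molecule stop speaking for the original? Yeast geneticists sometimes find that extra copies of a tagged protein cure a growth defect, while the untagged protein does nothing. Somehow the altered end changes its activity. Properties measured on one version cannot simply be assigned to the other.

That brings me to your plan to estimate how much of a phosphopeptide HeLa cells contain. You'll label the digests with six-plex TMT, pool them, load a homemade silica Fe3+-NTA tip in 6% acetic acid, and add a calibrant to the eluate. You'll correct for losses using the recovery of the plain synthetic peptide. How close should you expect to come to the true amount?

Your correction comes from one version and is applied to another, although an appendage may change what its carrier binds. TMT is your altered end. The yeast protein gains an activity, whereas labelled phosphopeptides are known to lose retention. You would probably divide by too high a recovery and underestimate the amount.

Fe3+-NTA tends to let TMT-labelled phosphopeptides through in 6% acetic acid, so equilibrate and load in 0.5%, at roughly pH 3. Don't assume that this recovers everything. Label your synthetic peptide with TMT, add it before enrichment to one aliquot and afterwards to another, and take your correction from the ratio of the added signals.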